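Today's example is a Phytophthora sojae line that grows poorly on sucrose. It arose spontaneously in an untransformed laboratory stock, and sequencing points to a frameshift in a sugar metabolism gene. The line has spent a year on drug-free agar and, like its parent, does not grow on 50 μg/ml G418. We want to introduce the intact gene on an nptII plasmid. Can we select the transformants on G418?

Ask first where the recipient came from. A line previously selected with nptII can retain a partly silenced copy, which produces many false positives. Such a line is suitable for G418 again only when both transcript and resistance are completely gone, although the DNA may stay. Our mutant, however, arose in untransformed stock, so it has no earlier copy to worry about. Extra passages and an nptII transcript assay would tell us nothing. Go ahead and transform it, select at 50 μg/ml, and include your ordinary no-plasmid plate.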